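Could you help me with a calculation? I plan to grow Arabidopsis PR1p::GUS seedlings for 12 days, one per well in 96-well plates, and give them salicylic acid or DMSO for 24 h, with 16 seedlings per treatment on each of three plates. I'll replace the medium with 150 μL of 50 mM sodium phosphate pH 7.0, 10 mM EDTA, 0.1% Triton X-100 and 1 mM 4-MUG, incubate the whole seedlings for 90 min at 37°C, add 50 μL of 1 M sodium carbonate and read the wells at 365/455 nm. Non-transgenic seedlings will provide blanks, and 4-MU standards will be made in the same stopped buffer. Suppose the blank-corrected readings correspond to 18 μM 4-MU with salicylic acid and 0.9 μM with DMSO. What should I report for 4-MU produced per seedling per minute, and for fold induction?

Let's begin with the volume that the concentration refers to. We have 150 μL of assay buffer plus 50 μL of carbonate, and the standards are in that same stopped mixture, so we use 200 μL. Since 1 μM is 1 pmol per μL, 18 μM gives us 3,600 pmol per well and 0.9 μM gives us 180 pmol. Each well holds one seedling incubated for 90 minutes.

Before dividing, we should check whether the induced wells could run short of substrate, which would compress the ratio. We supplied 150 nmol of 4-MUG and used 3.6 nmol, or 2.4%. We would need to consume a substantial fraction to slow the reaction noticeably, so depletion is negligible.

Next we ask whether the intact seedling gets in the way, either by slowing substrate entry and product release or by blocking light. These seedlings are small and thin, and they spend 90 minutes in warm Triton and EDTA, so any initial lag should be modest and largely shared by the two treatments. Shading should likewise be similar in both groups. To distort the ratio much, the treatment would have to change permeability or seedling size markedly within 24 hours, which is unlikely at a nontoxic dose. The rate may be lower than a homogenate would give, but it remains a valid measure of what the whole seedling produced.

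So we divide 3,600 and 180 by 90, and report 40 pmol 4-MU per seedling per minute with salicylic acid and 2.0 pmol per seedling per minute with DMSO. That is a 20-fold induction of GUS reporter activity, with both rates described as averages over 90 minutes at 37°C in intact seedlings.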